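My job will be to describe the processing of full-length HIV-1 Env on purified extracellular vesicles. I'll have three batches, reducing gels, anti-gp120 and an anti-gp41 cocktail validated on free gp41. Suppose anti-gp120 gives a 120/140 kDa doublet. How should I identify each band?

One of my probes is proven on just one version of its target. Other versions may lack what it recognises, and give no warning. Primers designed from reference *Mycoplasma bovirhinis* likewise return a clean, normal sequence while missing a divergent gene copy carrying a resistance-associated mutation.

A clean gp41 band could reassure me just as falsely, and I would overstate cleavage. With virions, cocktails can miss probable uncleaved gp160 near 140 kDa. The reason is unknown, so vesicles need their own test.

I'll provisionally call the upper band precursor and probe gp41's membrane-proximal external region with 2F5 at 2 µg/ml, provided our Env carries the epitope. Known gp160 and Env-free vesicles go alongside. I'll also digest denatured, reduced material completely with PNGase F. On an anti-gp120 blot, glycoforms should converge near 60 kDa, while precursor should leave another product near 90.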